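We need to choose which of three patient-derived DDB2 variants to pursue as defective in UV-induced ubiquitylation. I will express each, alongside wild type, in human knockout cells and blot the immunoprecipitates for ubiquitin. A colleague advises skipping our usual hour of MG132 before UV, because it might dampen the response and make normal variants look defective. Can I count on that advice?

Yes. Omitting the pretreatment avoids its suppression of UV-induced DDB2 ubiquitylation, and the conjugates are detectable without it. Lyse in 1% SDS 15 minutes after 30 J/m² UV-C, then dilute and digest with Benzonase before immunoprecipitation. Calculate ubiquitin per recovered DDB2, relative to unirradiated vehicle. Since MG132's effect varies from lab to lab, run wild type with drug or vehicle, each with and without UV, before ever restoring that step, and restore it only if induction is undiminished. For now, pursue the variants that respond poorly beside wild type without inhibitor.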